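To learn how an ionic liquid wets carbon, chemists deposit it on a thin carbon coating and examine the droplets. At larger doses, however, the liquid can push the coating aside. Droplets supposedly resting on carbon then sit on the support beneath.

Embryologists meet something similar when they pin fly tissue to its surrounding membrane with a laser. An anchor focused slightly too deep holds at first, then yields to pulling, probably because its bond is weaker. Development can then seem independent of a movement that has actually resumed. Both attachments pass inspection and fail afterwards.

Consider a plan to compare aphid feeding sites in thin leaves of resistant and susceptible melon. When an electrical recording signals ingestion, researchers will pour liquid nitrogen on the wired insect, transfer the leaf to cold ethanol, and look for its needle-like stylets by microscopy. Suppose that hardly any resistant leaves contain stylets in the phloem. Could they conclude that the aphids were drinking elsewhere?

Here, too, a force arrives between confirming an attachment and relying on it, and a weak hold may not survive. The recording is the early inspection, the aphid is the coating or anchor, and the nitrogen supplies the load. A direct stream tends to dislodge the insect and draw out its stylets. Phloem contacts would be undercounted, and a handling loss could pass for plant resistance.

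The researchers should let the aphid hang beneath the leaf and pour on the opposite, upper face, confirming that the signal continues until freezing. Even with this shielding, stylets remain in only a third to a half of attempts. They should allow at least two to three freezes per required sample in each variety, and assign feeding sites only where tips are visible in an identifiable cell.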